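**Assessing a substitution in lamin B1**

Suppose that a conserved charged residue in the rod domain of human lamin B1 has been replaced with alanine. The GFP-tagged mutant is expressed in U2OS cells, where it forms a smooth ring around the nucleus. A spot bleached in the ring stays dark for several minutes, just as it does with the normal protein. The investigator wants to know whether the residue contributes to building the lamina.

Test both wild type and mutant with and without farnesylation before judging the residue dispensable. The lipid attaches lamin B1 to the nuclear membrane and can keep even a poorly assembled protein in place. Ring formation and slow recovery are therefore liable to the same false negative.

Prepare four constructs, two with intact CaaX motifs and two with the motif's cysteine replaced by serine. Express them at similar levels in U2OS cells. At 24 and 48 hours, classify about 200 cells each as nuclear, cytoplasmic or mixed, requiring at least 75% of the signal for either of the first two classes. Bleach each compartment separately, with free GFP as a reference, and calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach).

Judge the unanchored mutant against unanchored wild type, since both lose some rim targeting. Extra mobility or cytoplasmic signal in this pair alone suggests compensation by the anchor. Support for such masking is limited to a fly lamin, so these four constructs are the test of whether it applies to B1. Check assembly with purified protein too, because endogenous lamins can hide defects in either pair.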